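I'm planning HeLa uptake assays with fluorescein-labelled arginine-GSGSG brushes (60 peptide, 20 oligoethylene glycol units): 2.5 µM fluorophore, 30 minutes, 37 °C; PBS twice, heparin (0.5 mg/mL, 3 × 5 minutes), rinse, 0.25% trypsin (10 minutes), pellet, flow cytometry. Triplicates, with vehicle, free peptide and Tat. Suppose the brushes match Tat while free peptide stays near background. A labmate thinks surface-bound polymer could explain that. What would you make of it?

I'd read that as real uptake, with the brushes entering cells about as well as Tat under these conditions and much better than the free peptide.

Your labmate's idea is a reasonable one to consider, because a cytometer can't tell inside from outside and arginine-rich materials cling to cell-surface heparan sulfate. After PBS washes alone, I'd be worried too. But what would the polymer have to survive here? First come three rounds of heparin, a large excess of polyanion competing for exactly that interaction. Then come ten minutes of trypsin, which trims away the proteins and proteoglycans it would be attached to. Even if dense packing protects the brush's own peptides from cleavage, it won't protect those anchors.

Could sixty peptides on one chain hold on better than Tat does? Some might, but heparin is multivalent too, and the glycine, serine and oligoethylene glycol side chains offer little hydrophobic grip on the membrane. To explain your result, the residue would have to supply most of a Tat-sized signal after both treatments, which seems unlikely. Fluorescein also dims in acidic endosomes, so if anything you will undercount what went in.

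I'd go ahead as planned and report median fluorescence of live single cells relative to vehicle and Tat. Call it cellular uptake, which includes material in endosomes, and tell your labmate that the heparin and trypsin steps deal with surface binding.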